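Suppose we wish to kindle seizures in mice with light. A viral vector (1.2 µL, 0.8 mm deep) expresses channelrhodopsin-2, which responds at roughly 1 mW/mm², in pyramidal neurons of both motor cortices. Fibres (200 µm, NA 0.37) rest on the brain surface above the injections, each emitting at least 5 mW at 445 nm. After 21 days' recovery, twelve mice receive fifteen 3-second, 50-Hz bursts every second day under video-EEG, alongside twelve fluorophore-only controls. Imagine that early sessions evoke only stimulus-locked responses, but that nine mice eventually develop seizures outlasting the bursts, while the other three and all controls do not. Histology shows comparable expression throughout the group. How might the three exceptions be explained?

One candidate is inadequate light, since blue light is strongly scattered and absorbed in cortex. A 200 µm fibre has a face of about 0.03 mm², so 5 mW gives roughly 160 mW/mm² at the surface. Allowing for beam spread and tissue losses, rough estimates are 10 mW/mm² or more at 0.3 mm and around 1 mW/mm² at 0.8 mm. The deepest neurons may therefore be driven weakly, but layer 2/3 lies well above threshold, as do the apical dendrites of layer 5 cells. Kindling requires repeated recruitment of a sufficient population, which need not span every layer. Silencing the superficial response would take a further loss of at least tenfold, and the early stimulus-locked responses show that light was activating the cortex.

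A related possibility is that blood, scar tissue or a damaged fibre progressively reduced delivery in three animals. Comparable histological expression would not exclude this, but a loss large enough to matter should appear as shrinking evoked EEG responses. Nothing described suggests that, and the existing recordings allow it to be checked.

That leaves the kindling process itself. Seizures emerge through cumulative plasticity, and animals differ in initial excitability, strength of inhibition and how quickly their circuits change. With a fixed number of sessions, some will not have crossed the threshold by the end, even with equivalent stimulation. Nine of twelve is an unremarkable yield, and the seizure-free controls argue against light, heating or surgery alone as the cause.

The three exceptions are most likely slower or more resistant kindlers, reflecting ordinary variation between animals, and poor light penetration is not needed to explain them. They should remain in the analysis as not kindled by the final session. Evoked responses comparable to those of the other nine would support this reading, and further sessions might well have kindled some of them.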